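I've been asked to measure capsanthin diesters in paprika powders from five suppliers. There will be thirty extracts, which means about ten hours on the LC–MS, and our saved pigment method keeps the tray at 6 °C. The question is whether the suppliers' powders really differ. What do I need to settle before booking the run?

I should check that cold tray. In goji extracts, zeaxanthin dipalmitate signal slips roughly a tenth hourly at 10 °C yet holds at 20 °C. Paprika esters may or may not follow suit.

I'll split one extract, as strong as the linear range permits, into sealed amber vials kept at 6 °C or 20 °C for ten hours. Then I'll alternate several injections from each, without rewarming or mixing. If cold areas fall short beyond injection scatter, I'll run the powders at 20 °C. If they don't, I'll keep 6 °C.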